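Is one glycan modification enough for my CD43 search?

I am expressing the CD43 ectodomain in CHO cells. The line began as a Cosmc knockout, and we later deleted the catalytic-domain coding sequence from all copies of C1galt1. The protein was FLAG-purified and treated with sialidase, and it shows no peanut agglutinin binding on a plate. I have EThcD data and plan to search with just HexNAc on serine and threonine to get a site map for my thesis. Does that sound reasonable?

Your second edit, the C1galt1 deletion, settles this, and your plan is fine. That gene encodes the enzyme that adds galactose to Tn to form core 1.

Had you used the parent line, I would have told you to include Hex1HexNAc1 (+365.1322 Da). Cosmc is only the enzyme's chaperone, and cells without it can retain a small amount of core 1 that shows up in spectra while the plate assay stays negative. Some groups see this and others do not, so anyone using the parent should check their own data. The proposed explanation, still untested, is that some synthase folds without Cosmc. Your cells have no catalytic domain left to fold.

Go ahead with variable HexNAc at +203.0794 Da. CD43 is densely glycosylated, so raise the per-peptide maximum until every serine and threonine can be filled. Accept a position when EThcD fragments bracket it, and list the rest as ambiguous. Give strong unassigned spectra the usual glance to verify the product, and name both edits in your methods chapter.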